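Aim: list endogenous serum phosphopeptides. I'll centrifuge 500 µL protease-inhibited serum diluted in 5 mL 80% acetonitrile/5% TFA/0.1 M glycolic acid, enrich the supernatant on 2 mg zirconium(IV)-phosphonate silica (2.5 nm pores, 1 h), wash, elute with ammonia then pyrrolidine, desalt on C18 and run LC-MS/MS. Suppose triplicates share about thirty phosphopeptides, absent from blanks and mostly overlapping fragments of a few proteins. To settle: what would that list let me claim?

Roughly 35 mg of protein enters this preparation, against perhaps nanograms of each phosphopeptide, so protein carryover deserves the first look. About 73% acetonitrile precipitates much of it, although strong TFA can keep some albumin dissolved. Albumin, roughly 7 nm across, cannot enter 2.5 nm pores, which hold most of the binding surface. Acid and glycolic acid weaken its binding to the exterior, and washing and C18 cleanup reduce it further. Residual protein could hide weak signals, but it would not create thirty convincing phosphopeptide spectra.

Small competitors matter more because they can enter the pores. The sample contains roughly 0.5 µmol of inorganic phosphate and 1 µmol of phospholipid, while 2 mg of beads offers perhaps a few tenths of a micromole of zirconium sites. Even partial extraction of these competitors could approach saturation and favour abundant or tightly binding peptides. That limits depth and makes absences uninformative, but leaves the detections intact.

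Timing determines what endogenous means here. Serum typically clots for about 30 minutes, whereas thrombin and exopeptidases act within minutes, and inhibitors added afterwards cannot undo their work. Fibrinogen at roughly 10 µM can release micromolar fibrinopeptide A, some of it phosphorylated, so trimmed versions of that peptide are likely to be prominent. Overlapping fragments of a few proteins are therefore the expected result.

Given sound spectral assignments, the list supports the claim that about thirty phosphopeptides, from a few precursor proteins, are reproducibly recovered from this serum without added protease. They are endogenous serum phosphopeptides in the usual sense. Peptides, distinct localised sites and parent proteins should be counted separately, since many fragments will share a site. The list does not establish completeness, concentrations or that those exact fragments circulate. That last claim would need comparison with plasma drawn directly into protease and phosphatase inhibitors.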